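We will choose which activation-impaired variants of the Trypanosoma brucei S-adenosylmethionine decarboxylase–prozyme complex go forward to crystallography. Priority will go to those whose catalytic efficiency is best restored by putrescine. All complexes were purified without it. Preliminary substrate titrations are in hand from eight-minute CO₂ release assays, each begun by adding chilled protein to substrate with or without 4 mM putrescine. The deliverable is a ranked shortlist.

The preliminary assays allowed only eight minutes of contact with putrescine. Activation apparently builds slowly even at millimolar concentrations, so rescuable variants could be wrongly rejected.

We will repeat the titrations after holding each complex, with and without 4 mM putrescine, for two hours at 37°C, adding substrate last. Ranking will use kcat/Km with putrescine divided by kcat/Km without it.

This treatment reportedly spares basal activity, but that may not hold for every variant. Time courses extending to three hours will check for activation plateaus and stable controls. The wild-type complex responds too weakly to validate the timing.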